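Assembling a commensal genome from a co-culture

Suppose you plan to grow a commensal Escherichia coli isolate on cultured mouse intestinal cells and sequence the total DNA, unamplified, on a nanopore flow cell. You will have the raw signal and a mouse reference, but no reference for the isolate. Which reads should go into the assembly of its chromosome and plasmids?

First try subtracting the host and assembling only reads with 6-methyladenine called at one or more Dam recognition sites. Mammals lack Dam, so its mark identifies bacterial reads without a reference. With Shigella flexneri in cultured human cells, assembling every non-host read makes false plasmids from human repeats and tangles the chromosome with the largest plasmid. Selection recovers the genome, though the chromosome can remain in pieces.

That advantage isn't established for this pairing, so assemble both pools with identical filters and settings. Adopt selection if it gives fewer mouse-repeat contigs and a simpler graph without losing bacterial sequence.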